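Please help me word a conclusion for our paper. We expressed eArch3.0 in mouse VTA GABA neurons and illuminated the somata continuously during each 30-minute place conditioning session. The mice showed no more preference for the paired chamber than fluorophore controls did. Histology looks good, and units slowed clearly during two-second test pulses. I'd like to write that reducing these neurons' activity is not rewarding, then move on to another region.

Hold that conclusion, because your mice may have spent most of each pairing barely inhibited. Arch's effect on these cells can dwindle within a minute, which two-second tests would miss.

This isn't firmly established, and other labs' outcomes vary, so first record for thirty illuminated minutes. Follow firing relative to comparable unlit periods, looking closely at the first sixty seconds. If it returns toward baseline, repeat conditioning with eNpHR3.0 at about 10 mW, which can remain effective for a whole pairing. Verify that the same way before drawing conclusions about reward.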